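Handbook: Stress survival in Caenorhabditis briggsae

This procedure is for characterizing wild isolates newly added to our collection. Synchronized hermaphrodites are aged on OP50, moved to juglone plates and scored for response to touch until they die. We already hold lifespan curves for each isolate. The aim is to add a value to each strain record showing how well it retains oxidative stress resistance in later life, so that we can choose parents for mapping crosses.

Find each isolate's most resistant age before calculating retention. In C. elegans, acute juglone resistance can peak around day 3, and day 1 adults can fare worse than day 12 adults. Dividing old survival by day 1 survival could thus reward an isolate simply for starting weak. That pattern comes from one laboratory, and early trends differ elsewhere, so check it directly in C. briggsae.

1. **Pilot days 1, 3, 5, 8 and 12.** Several early and middle ages are needed to reveal a peak. Start with 240 µM juglone and adjust until hourly counts resolve the deaths. Add later ages if resistance has not yet fallen.
2. **Log hours since the final molt.** Isolates may develop at different rates, and one day can change resistance.
3. **Prevent internal hatching.** It selectively kills reproductive animals. Apply 25 µM FUdR from adulthood and confirm that it works in each isolate.
4. **Stagger cohorts onto one fresh pour.** Juglone loses potency, so separate batches can mimic age effects. Score at least three biological replicates of twenty animals per age.
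5. **Divide old median survival by peak median survival.** This separates retention from early gains. Record the peak age too, and shorten the design to day 3 versus old only where the pilot supports it.
6. **Run other stressors alongside.** Start with 2–4 mM paraquat, scored daily, and 37°C on plates. Heat needs no uptake, which helps in judging whether a juglone reversal is assay-specific. Locate each assay's peak separately.
7. **Repeat early juglone and heat tests without FUdR.** The drug can conceal an early loss of heat tolerance.
8. **Rerun surprises before recording a cause.** Greater juglone uptake in young adults is untested. Real protection can also build: in C. elegans liquid assays, resistance can increase to about day 6 at 42°C and day 10 in severe peroxide, where the rise persists despite impaired feeding.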